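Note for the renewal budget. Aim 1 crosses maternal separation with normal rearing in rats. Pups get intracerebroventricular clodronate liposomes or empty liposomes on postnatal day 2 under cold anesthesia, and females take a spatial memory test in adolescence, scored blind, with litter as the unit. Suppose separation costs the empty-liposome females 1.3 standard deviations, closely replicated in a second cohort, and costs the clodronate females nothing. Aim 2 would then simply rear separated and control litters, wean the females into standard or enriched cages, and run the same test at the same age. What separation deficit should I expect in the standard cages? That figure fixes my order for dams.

The 1.3 standard deviations comes from females that were chilled, injected into the brain and given liposomes on postnatal day 2. The standard-cage females in Aim 2 will have experienced none of this. Empty liposomes are the appropriate control for clodronate, but Aim 1 contains no group that measures separation in otherwise untouched animals.

If the procedure merely shifted memory scores equally under both rearing conditions, it would cancel out of the deficit. The clodronate result gives reason to doubt that assumption. It suggests that the deficit depends on microglia or other phagocytes, which are the very cells that respond to a needle wound and engulf liposomes. The procedure could prime them so that separation causes lasting harm it would not cause alone. Clodronate would abolish the deficit whether separation was sufficient or needed this additional insult, so the results cannot distinguish the two.

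Close replication makes a chance overestimate less likely, but the second cohort received the same injections. Blind scoring and analysis by litter deal with observer bias and pseudoreplication, while matching sex, age and test removes other obstacles to transferring the estimate. None establishes the effect without surgery, which could be near 1.3, much smaller or absent.

The budget is sensitive to that uncertainty. At 80% power and a two-sided 5% threshold, detecting 1.3 takes about eleven litters per rearing condition, whereas 0.65 takes nearly forty, and showing that enrichment reduces the deficit may take more. Arbitrarily discounting the estimate would not help if there were no deficit to rescue.

No dependable figure can yet be assigned, so the dam order should remain provisional while uninjected, unanesthetized females are tested under both rearing conditions, preferably as littermates within the Aim 1 cohorts. If they show a clear deficit, size Aim 2 on a conservative value from that estimate. If they show little or none, establish a separation protocol that works alone before ordering dams for enrichment.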